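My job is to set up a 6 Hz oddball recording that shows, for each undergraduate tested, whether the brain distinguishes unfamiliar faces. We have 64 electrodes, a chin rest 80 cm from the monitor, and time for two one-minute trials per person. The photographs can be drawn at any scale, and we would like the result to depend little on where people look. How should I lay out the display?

The wish to make gaze irrelevant invites me to squeeze the whole stimulus into central vision. But removing a nuisance that way can remove signal too. A smaller image has finer distinguishing details, which may be out of reach in a fraction of a second.

For me, gaze is the nuisance and the identity response is the signal at risk. If I went down to 3°, even central fixation would leave about half the students short of significance, and I might label them poor discriminators. Nor would fixation evidently stop mattering, since only about one in seven would pass at all five positions across the eyes, nasion, nose and mouth. The 6 Hz base response would give me no warning, as it is almost always significant even at that size.

Individual detection reaches its plateau near 6.7° of face height, so I will draw the faces 9.4 cm tall, measuring the face itself and leaving out the background. The cross will go just below the nasion. The evidence favouring that spot is thin, but it is a reasonable compromise when there is time for only one. About one student in seven should still miss significance, and I will invite those back to try other positions before describing anyone's discrimination as weak.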